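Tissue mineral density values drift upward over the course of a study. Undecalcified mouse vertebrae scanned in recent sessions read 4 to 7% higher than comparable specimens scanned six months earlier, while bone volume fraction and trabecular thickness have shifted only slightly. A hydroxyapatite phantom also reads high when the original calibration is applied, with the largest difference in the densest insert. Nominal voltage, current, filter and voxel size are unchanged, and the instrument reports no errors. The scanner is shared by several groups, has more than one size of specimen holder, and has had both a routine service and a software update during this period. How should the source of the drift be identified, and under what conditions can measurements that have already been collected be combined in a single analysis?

The phantom shows that this is measurement drift, most likely because the original calibration no longer matches the scanner. An error that grows with density suggests a changed calibration slope, which affects mineral density more than morphometry.

Plot any phantom readings against the service and update dates. A step implicates an event, while a gradual trend suggests tube or detector ageing. Then test three causes:

1. The beam or detector response changed through servicing or ageing, which can happen at identical nominal settings. Suspect this if the phantom still reads high with the original holder and processing. Ask what the engineer adjusted, renew the flat-field correction and recalibrate.
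2. The update altered beam-hardening correction or intensity scaling. Reconstruct old raw projections with the current software, which is the quickest test and needs no scanning. If values rise, restore the old settings or reprocess everything identically.
3. A different holder was used. Less plastic and liquid around a specimen hardens the beam less and raises apparent density. Scan the phantom in each holder on one day, then standardise on one.

Existing measurements can be combined if each period has a calibration matching its holder and reconstruction, or if reprocessing removes the difference. Recalibrate the images and segment again at one threshold in mg HA/cm³, because the drift also changes which voxels count as bone. Avoid subtracting a flat percentage.

Verify the correction by rescanning six to ten well-preserved early specimens spanning the density range. They should agree within repeat-scan precision, typically about 1 to 2%, with no trend across density. Include scan period in the statistical model.

If experimental groups were scanned in separate periods, statistics alone cannot separate drift from biology. In that case, or if verification fails, rescan everything in one randomised run. Where specimens are no longer available, restrict comparisons to groups scanned within the same period. From now on, scan the phantom every session and keep the raw projections.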